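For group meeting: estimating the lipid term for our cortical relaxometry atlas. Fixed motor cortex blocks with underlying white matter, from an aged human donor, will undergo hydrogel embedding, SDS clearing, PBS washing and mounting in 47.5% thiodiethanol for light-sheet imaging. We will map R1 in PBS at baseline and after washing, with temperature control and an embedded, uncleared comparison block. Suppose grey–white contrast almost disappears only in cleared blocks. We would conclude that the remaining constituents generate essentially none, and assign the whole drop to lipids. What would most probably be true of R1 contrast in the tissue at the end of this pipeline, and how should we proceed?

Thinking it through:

Temperature control and the embedded comparison block make drift or hydrogel alone unlikely explanations for the lost contrast. Clearing is responsible, but SDS removes more than lipid. Poorly anchored proteins can leave, and iron can be lost or redistributed as ferritin is disrupted. That matters in aged motor cortex, which is rich in iron, as is the white matter just beneath it. Swelling also dilutes whatever stays. The uncleared block reproduces none of these changes, so all would be credited to lipid.

What stays includes a crosslinked protein framework, still organised differently in grey and white matter, and probably some iron. Its effect on R1 depends on molecular motion and exchange with the surrounding protons. Denatured, swollen material in PBS may relax water weakly even if it contributed appreciably when packed in intact myelin. Residual cortical iron could also offset a protein contribution in white matter. A flat map thus describes that preparation in that solvent.

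The tissue then undergoes one more change, after the last planned scan. Thiodiethanol at 47.5% replaces much of the water, raises viscosity, changes protein solvation and can reverse some swelling. Slower motion and a denser matrix can strengthen relaxation by the retained constituents, and there is little reason for both tissue types to respond equally. R1 should rise overall, and some grey and white matter contrast will more likely than not reappear without any lipid being restored. Its size is uncertain, and this prediction is less secure than the objection to assigning the whole drop to lipids.

The drop should enter the atlas as a clearing-sensitive component for now. Map both blocks again after equilibration in thiodiethanol, with a sequence that accounts for the solvent's own proton signal, to test whether contrast returns. Then measure lipid, protein and iron per tissue volume in matched cleared and uncleared samples before attributing a share to lipid.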